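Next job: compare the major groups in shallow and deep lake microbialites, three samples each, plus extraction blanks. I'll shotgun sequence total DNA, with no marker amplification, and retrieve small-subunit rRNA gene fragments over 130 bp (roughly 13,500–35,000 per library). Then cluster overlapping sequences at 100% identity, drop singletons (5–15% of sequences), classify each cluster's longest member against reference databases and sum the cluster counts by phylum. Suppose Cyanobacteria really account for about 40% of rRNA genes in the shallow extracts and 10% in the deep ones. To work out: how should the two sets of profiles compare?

I am counting rRNA gene fragments in the extracts, and summing cluster counts preserves their abundance. Without marker amplification, I have no primer mismatch to skew the shares. If depth made no difference, both sets should look alike.

Could dropping singletons mislead me? It will preferentially remove rare lineages, but only 5–15% of sequences go. If I lose 15% and none are cyanobacterial, 40% becomes 47% and 10% becomes 12%. Even if every discarded shallow sequence were cyanobacterial, that share would still be 29%. Wiping out the deep signal would require nearly all its cyanobacterial reads to be unique, which is implausible for an abundant group with over a thousand fragments. The filter matters for richness, but hardly for this contrast.

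I also wonder whether conserved fragments could join the wrong phylum's cluster. Sequences over 130 bp usually include variable positions, so exact matching should keep such transfers far below the 30-point gap.

I expect Cyanobacteria near 40% in the shallow profiles and 10% in the deep ones, roughly fourfold apart, with other groups collectively rising from 60% to 90%. The method should recover that difference in rRNA gene shares well.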